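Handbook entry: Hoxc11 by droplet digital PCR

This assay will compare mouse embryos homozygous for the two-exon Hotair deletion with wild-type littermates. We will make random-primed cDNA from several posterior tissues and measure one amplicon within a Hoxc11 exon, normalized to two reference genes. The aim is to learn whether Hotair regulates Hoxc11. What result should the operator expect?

Expect modestly more Hoxc11 signal in some mutant tissues. In these embryos, a normally short RNA on the strand opposite Hotair extends to Hoxc11. An exonic amplicon counts any RNA containing it, so droplet counts alone cannot establish lost repression.

1. Match stage, dissection and linked genetic background, because each can shift expression.
2. Obtain stranded RNA-seq from both genotypes in a tissue showing the rise. Plot uniquely mapped reads from Hoxc11 through Hoxc12, because one amplicon cannot show where an RNA begins.
3. Compare each strand in windows retained in both alleles, particularly between the breakpoint and Hoxc11, where an extension adds signal.
4. Assemble mutant reads de novo and confirm by strand-specific RT-PCR that one RNA crosses the deletion and reaches the gene, since adjacent signals could be separate molecules.
5. If it does, treat it as a candidate cause, alongside effects on Hoxc11's own promoter. Try restoring a terminator first, to see whether extension and rise both disappear.

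Record the rise as an effect of this allele, and leave Hotair's normal role open.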